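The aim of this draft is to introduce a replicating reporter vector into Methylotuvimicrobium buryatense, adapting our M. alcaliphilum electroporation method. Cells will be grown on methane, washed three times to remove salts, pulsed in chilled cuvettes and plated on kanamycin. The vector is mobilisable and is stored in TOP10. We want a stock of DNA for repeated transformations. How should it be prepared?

Carryover from the salty medium might cause arcing, but the washes cover that.

The draft borrows a method from a relative, although tolerance of foreign DNA can differ sharply between close species. DNA keeps its last host's methylation, which may determine whether the next host cuts it. Here the TOP10 pattern that suits M. alcaliphilum can give no colonies in M. buryatense, so a direct miniprep could make a sound pulse protocol look useless. The evidence is thin, so check in your strain.

1. Move the vector into M. buryatense by conjugation and reisolate it, since DNA from this source can transform it.
2. Pulse equal amounts of reisolated and TOP10 plasmid, with a no-DNA control, about three times.
3. Confirm colonies by PCR and stock whichever source works.
4. Keep separate Dam⁺ Dcm⁺ E. coli preparations for M. alcaliphilum, where Dcm⁻ DNA can fail entirely and the native plasmid may also impede IncP vectors.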